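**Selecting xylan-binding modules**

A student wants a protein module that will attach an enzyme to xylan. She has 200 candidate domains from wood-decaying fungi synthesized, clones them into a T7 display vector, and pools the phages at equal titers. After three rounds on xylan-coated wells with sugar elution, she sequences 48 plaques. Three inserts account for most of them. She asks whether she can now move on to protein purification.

Three rounds can be inadequate when a carbohydrate binder starts out very rare. Net enrichment may be only 10–15-fold per round, so a clone at one in 10⁸ needs six or seven rounds to become easy to pick. Here, however, each candidate began at one in 200. The usual schedule is sufficient, and she should proceed.

The arithmetic confirms this. With odds defined as f/(1−f) for clone fraction f, the number of rounds is log(target odds/starting odds)/log(E), where E is the gain per round. Her starting odds are about 0.005, and a 10% share corresponds to 0.11. Even at a provisional E of 10, a binder passes that share within two rounds. Recurring inserts at round three are therefore just what successful selection should produce. Further panning would take time and could eliminate useful candidates.

She should express the three domains, purify them, and test them against xylan alongside a blocker-only control. A multivalent assay is preferable because individual carbohydrate contacts are often weak. This routine confirmation matters because a clone can become common without detectably binding.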